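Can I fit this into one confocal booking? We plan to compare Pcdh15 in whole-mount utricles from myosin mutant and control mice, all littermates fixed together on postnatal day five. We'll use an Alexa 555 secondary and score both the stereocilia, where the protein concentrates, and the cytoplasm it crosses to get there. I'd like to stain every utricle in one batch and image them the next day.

People will ask about differences in maturity, but littermates fixed together cover that. The scheduling risk comes from committing all your material before knowing whether the thinnest pool is visible. Protein en route is often so dilute that normal and depleted samples both read as background, while the endpoint labels even when delivery is impaired. You could spend every utricle on bright stereocilia and empty cytoplasm, and wrongly call the mutant unaffected.

That is how Cdh23 behaves in zebrafish ears. Conjugated secondaries show the bundles but miss the wild-type cell-body pool, whose loss in myo7aa mutants emerges with amplification. The evidence is qualitative and may not extend to mouse Pcdh15, so make two bookings.

Use the first to compare your Alexa stain with an amplified one on spare wild-type tissue. Allow an overnight incubation in biotinylated secondary (1:250), then avidin-biotin-peroxidase (25 minutes) and fluorescent tyramide (1:50, 20 minutes), plus several hours of washes. Include no-primary and Pcdh15-deficient tissue. If Alexa already shows specific cytoplasmic signal, keep your plan. If only tyramide does, amplify one utricle from each mouse for cytoplasm, and stain its partner conventionally for stereocilia.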